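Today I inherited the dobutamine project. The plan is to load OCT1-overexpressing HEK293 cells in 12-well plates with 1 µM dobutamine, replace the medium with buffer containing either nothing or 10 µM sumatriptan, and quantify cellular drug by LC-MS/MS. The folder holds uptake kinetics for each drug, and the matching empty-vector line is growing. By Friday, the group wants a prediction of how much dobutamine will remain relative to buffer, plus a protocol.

I should provisionally predict about twice as much dobutamine remaining with sumatriptan by two minutes. Outside occupancy, S/(Km + S), is under 20%, which tempts me to predict mild trans-stimulation. However, uptake constants do not describe the inner face, where accumulated sumatriptan might obstruct export.

First, I will estimate internal exposure by multiplying Vmax × S/(Km + S) by time and dividing by cell water. An illustrative influx of 240 pmol/min/mg into an assumed 6 µL/mg gives up to 40 µM after one minute.

Next, I will measure uptake with 2 µM probe and 20 µM partner, then swap roles because interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

I must not clip those values. Reproducibly negative inhibition means enhanced accumulation and supports drawing retention above buffer, while values over 100% may mean stimulated efflux. I will confirm any enhancement across roughly 0.3 to 50 µM of both drugs. Even zero inhibition would not establish that efflux is unaffected.

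The deciding measurement is efflux itself. I will load for 60 minutes, wash twice, add buffer with or without sumatriptan, and report treated-to-buffer retention at 2, 5 and 10 minutes.

I also need samples at zero, 20 and 40 seconds. With equal loading, a twofold gap at two minutes means controls have already lost at least half their drug. Single-exponential decay gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau would need another model.

Finally, I will repeat efflux in empty-vector cells to test transporter dependence and measure intracellular sumatriptan.

The evidence covers only this pair under similar conditions, and the inhibition site is unproven. Other pairs may stimulate efflux or do nothing, and low expression or dominant passive diffusion should shrink the effect.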